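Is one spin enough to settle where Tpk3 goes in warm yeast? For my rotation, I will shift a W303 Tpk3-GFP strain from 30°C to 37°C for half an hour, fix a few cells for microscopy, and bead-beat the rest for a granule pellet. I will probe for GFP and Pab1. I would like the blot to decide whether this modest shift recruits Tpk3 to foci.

No. Under those conditions, expect foci in fixed cells and Pab1 enrichment, but no Tpk3 enrichment from unfixed lysate. Tpk3 does become enriched if you crosslink first. After heating, bring half the culture to 1% formaldehyde, leave it in ice water for an hour, and quench with 0.1 M glycine before lysis. Do the same with unheated cells and compare pellet-to-supernatant ratios. The association may simply be delicate, but the fixative could also be making clusters. Look at both cultures alive, at their own temperatures, and claim recruitment only if warming produces live foci.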